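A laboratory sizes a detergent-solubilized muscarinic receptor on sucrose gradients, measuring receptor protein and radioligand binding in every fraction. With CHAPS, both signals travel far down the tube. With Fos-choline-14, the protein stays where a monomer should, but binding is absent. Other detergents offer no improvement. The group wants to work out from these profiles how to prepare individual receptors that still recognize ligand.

Position in a gradient reflects the whole particle, including lipid and detergent, whereas binding reflects an intact pocket. CHAPS therefore preserves the pocket but probably leaves receptors clustered with lipid. Fos-choline-14 disperses them at the pocket's expense. Both contributions are needed, which suggests a mixture.

The proportions follow from the roles. A lone detergent must exceed its critical micelle concentration, about 0.5% for CHAPS. Once Fos-choline-14 micelles exist, however, CHAPS can enter them at much lower concentrations. Adding it generously merely recreates the environment that allowed clusters. Hence **use about 0.1% CHAPS, with an equal or greater weight of Fos-choline-14 throughout purification**.

This leads to the following procedure.

1. Buffer the receptor with 50 mM HEPES, pH 7.4, containing 500 mM NaCl, 1 µM ligand and cholesteryl hemisuccinate at 10% of the detergent weight.
2. Treat membranes (2 mg/mL protein, 1 mM PMSF) with 0.25% Fos-choline-14 and 0.1% CHAPS (w/v). After five minutes at room temperature, pellet debris at 100,000 × g for 45 minutes.
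3. Maintain both detergents at 0.1% during affinity capture, size exclusion and any gradients. Recover the monomers and verify their dimensions by negative-stain microscopy.
4. Obtain a saturation curve after dilution into 0.1% CHAPS and 0.01% cholesteryl hemisuccinate, using gamma globulin and PEG precipitation followed by filtration.
5. A milligram of receptor of M kDa contains 1,000,000/M pmol, so calculate the apparent active fraction as Bmax (pmol/mg) × M / 1,000,000.
6. Check affinities against mammalian membranes and G protein activation in nanodiscs.

The reasoning does not fix exact amounts, which are borrowed from MT1 alone. Test them by changing CHAPS while holding Fos-choline-14 steady, and adopt the minimum that retains binding in the slowly sedimenting band.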